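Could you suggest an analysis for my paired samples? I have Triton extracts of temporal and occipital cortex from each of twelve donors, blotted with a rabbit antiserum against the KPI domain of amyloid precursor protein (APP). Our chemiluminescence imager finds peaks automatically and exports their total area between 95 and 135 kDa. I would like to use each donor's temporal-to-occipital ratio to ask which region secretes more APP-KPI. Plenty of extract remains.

Such totals arise when software adds up everything the antiserum binds. In cortex, that can include a band near 100 kDa, possibly immature APP or its relative APLP2, which antibodies to secreted sAPPα and sAPPβ miss. Pairing will not cancel it.

Evidence for this band is thin, so first run pooled extract in adjacent lanes with all three antibodies. Then integrate only the upper KPI peak, aligned with the upper sAPP signals. Report pooled APP-KPI, since that peak can also contain full-length protein. Compare regional secretion using the cleavage-specific antibodies.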